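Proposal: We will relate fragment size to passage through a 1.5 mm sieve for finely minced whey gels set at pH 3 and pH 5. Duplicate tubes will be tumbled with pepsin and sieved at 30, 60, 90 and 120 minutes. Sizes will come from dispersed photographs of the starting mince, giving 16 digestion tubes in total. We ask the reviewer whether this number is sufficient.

Review: The count assumes that a size taken beforehand, on separated material, holds at the moment of sieving. If pieces can stick together in between, that size is biased low, and replication only makes the wrong value more precise.

This applies to the sticky pH 3 mince, which probably tumbles into persistent clumps. Some is retained, whereas equally fine pH 5 mince is not. The authors could wrongly report that passage is unrelated to size.

I recommend 32 tubes, so that every sieved tube has an imaging partner. Each partner should be poured gently into a dish and photographed undisturbed, with clumps measured whole, and only then diluted for a second image. Because this pairing is untried, a pilot should establish the scatter in the ratio of intact to dispersed diameter, and hence whether duplicates suffice.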